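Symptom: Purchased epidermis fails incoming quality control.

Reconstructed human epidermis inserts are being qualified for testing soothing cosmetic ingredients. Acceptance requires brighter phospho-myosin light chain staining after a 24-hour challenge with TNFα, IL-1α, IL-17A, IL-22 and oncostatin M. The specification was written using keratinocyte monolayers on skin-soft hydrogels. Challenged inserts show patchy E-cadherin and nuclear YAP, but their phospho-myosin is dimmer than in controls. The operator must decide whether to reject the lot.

Likely cause: The specification points the wrong way. This challenge can reduce myosin phosphorylation in stratified tissue while increasing it in monolayers, even on compliant substrates. Junction damage and nuclear YAP develop in both formats, so they are compatible with dimmer staining.

Checks:

1. Assay CCL20 or IL-8 from the inserts, and apply the same cytokine preparation to a monolayer. Induction in the inserts and brighter monolayer phospho-myosin argue against a failed challenge.
2. Examine unchallenged sections. Phospho-Ser19 should be strongest basally, and phospho-Thr18/Ser19 should trace spinous and granular cell borders.
3. In sections processed together, calculate (challenged mean − background)/(control mean − background) across the epidermis, then by layer. Values below 1 with fragmented borders fit a responding tissue.

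Remedy: If these checks pass, do not reject the lot for dim staining. Rewrite the specification using independent insert runs. No standard fold decrease exists, and the evidence comes mainly from staining one cell line, so confirm the direction in your supplier's tissue and again whenever the challenge or timing changes.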